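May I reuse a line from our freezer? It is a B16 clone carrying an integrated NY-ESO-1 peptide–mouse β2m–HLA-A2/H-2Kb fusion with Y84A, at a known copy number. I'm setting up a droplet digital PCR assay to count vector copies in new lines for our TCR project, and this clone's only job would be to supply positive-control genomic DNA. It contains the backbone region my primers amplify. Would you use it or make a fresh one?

Copy-number data arise when primers and probes detect a vector segment and a reference locus in extracted DNA. The signal depends on those sequences being present, whatever the encoded protein does.

Your clone's design is a problem when T cells must recognize it. On B16, NY-ESO-1 hybrid trimers with mouse β2m and either Y84A or a disulfide trap bring no response from T cells that kill peptide-pulsed targets. For that work, you would start with the human β2m leader, human β2m, native Y84 and H74L together, and compare a negative with pulsed targets before faulting the TCR.

You only need DNA containing your amplicon, so the existing clone is suitable. Extract it as you do your samples, and run it beside untransduced B16 DNA and a no-template control. Divide the vector concentration by the reference concentration, then multiply by the number of reference copies per cell in your B16 stock. Go ahead and thaw the vial you have.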